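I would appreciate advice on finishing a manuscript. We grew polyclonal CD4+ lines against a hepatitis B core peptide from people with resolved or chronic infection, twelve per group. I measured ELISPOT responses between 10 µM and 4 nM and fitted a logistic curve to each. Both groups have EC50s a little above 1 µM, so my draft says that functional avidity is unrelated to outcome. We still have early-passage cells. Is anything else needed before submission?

Your fits suggest that most responding cells have similar avidity in both groups. They leave open whether one group also carries a small, very sensitive population. Such cells would keep producing spots at trace doses with almost no effect on the midpoint.

First, view the unfitted counts. Any line still responding at 4 nM has a detection limit you have not yet reached.

Next, thaw equally expanded cells, verify comparable specific-cell frequencies, and carry the titration about five logs below the EC50, to 10 pM. Seed around 30,000 per well in duplicate, alongside several wells lacking peptide.

Commit in writing to comparing the weakest concentration that yields twofold background before subtraction and five additional spots, provided the stronger concentrations also pass. Use Mann–Whitney, with lines positive throughout sharing a rank, and present EC50 alongside.

Then rule out magnitude, because at unit slope, doubling a response roughly halves this endpoint. A convincing tail remains after normalization to peak response, with similar backgrounds across groups.

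The approach has only slight evidence behind it, so seek confirmation by finding the lowest tetramer concentration that stains twice as many cells as a control tetramer.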